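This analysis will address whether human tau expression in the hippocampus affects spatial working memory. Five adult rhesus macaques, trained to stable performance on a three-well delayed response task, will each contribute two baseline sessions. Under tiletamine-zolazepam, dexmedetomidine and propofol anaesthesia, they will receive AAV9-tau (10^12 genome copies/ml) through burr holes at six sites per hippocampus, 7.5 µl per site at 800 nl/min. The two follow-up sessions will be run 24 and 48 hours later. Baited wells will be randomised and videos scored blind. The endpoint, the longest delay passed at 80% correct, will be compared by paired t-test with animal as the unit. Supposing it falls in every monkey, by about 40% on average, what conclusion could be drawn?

The interpretation depends on what the hippocampus would contain at the time of testing. AAV9 must enter cells, reach the nucleus, uncoat and, for a conventional single-stranded vector, become double-stranded before appreciable transcription begins. Expression in primate brain generally builds over roughly two to six weeks, and tau-related dysfunction requires the protein to accumulate. At 24 and 48 hours there should be very little human tau. A self-complementary vector would start sooner, but would still be very unlikely to produce enough to cut performance by 40% within two days.

The effects of the procedure, by contrast, should be near their peak. Each animal will have twelve injection sites and 45 µl of fluid delivered to each hippocampus, with oedema and inflammation that typically peak over the first few days. Propofol clears quickly, but lingering effects of tiletamine-zolazepam, pain, analgesics and poor appetite can all reduce attention and willingness to work for food. A modest lapse in accuracy, say from 85% to 75%, turns a passed delay into a failed one, so these effects could readily account for the whole decline.

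Nothing in the comparison separates surgery from tau, because every monkey receives both together. Stable baselines, randomised wells and blind scoring would establish that the decline is real. Its appearance in all five animals would not identify the cause, since all five underwent the same operation.

The supportable conclusion is therefore that performance is impaired in the two days after anaesthesia and bilateral hippocampal injection, most likely through acute postoperative effects. The result would say essentially nothing about tau. Testing tau requires confirming recovery, repeating the task at roughly six to twelve weeks, and comparing the change with that in animals given identical surgery and a dose-matched control vector. Trials with minimal delay would check motivation and motor ability, and histology should confirm tau expression.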